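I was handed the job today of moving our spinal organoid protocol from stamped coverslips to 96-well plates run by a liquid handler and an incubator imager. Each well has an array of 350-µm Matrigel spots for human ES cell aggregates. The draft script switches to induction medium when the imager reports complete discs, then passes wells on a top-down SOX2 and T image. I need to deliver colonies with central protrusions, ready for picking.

The trigger is what I most need to change. These are the same confined colonies as on coverslips, so spots that are full at induction will mostly become domes. The script would then pass them, because confinement usually gives a SOX2 core and T rim even in crowded colonies. Crowding might upset the balance between outward migration and central tension, although that is unproven.

First, I will keep seeding aggregates, since dispensing single cells would need its own calibration. The robot will feed the next morning and scan that afternoon.

Second, I need coverage per spot, meaning the area under cells divided by the spot's area. Whole-well confluence would include surface where cells cannot attach. The switch should happen when most spots are at least about half covered and still have bare patches. If they have closed over, I will seed again with fewer cells.

Third, the robot will deliver 10 µM SB431542 and 3 µM CHIR99021 daily for three days. I expect the center and edge to segregate on the second day and the tissue to rise on the third.

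Fourth, I need confocal side views. A local projection on a flat base passes, whereas one curve across the whole colony is a dome. Markers get their own column. Well-stained domes will tell me to trigger sooner or seed less. Wide doughnuts will send me to check the spot diameter, because they belong to islands of 500–700 µm.

Fifth, I will free the protruding colonies gently, without enzymes, and give each its own low-attachment well with 20 ng/mL bFGF for six days.

I should not fix the threshold yet, as the evidence is mostly qualitative and mainly from one line. My first plate will include roughly 50%, 70% and 90% coverage plus full spots. More cells tend to lengthen protrusions as long as gaps remain, so I will choose using both frequency and height on day three.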